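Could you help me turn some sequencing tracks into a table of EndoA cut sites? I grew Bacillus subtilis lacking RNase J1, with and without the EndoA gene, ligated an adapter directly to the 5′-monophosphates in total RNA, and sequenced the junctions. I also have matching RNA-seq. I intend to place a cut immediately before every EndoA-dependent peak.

That would put your cuts at least 2 nt too far downstream. EndoA leaves a 5′-hydroxyl, which your adapter cannot join. In this background, an unidentified activity removes two nucleotides and exposes a monophosphate. If +1 is the first nucleotide after the cut, expect almost nothing there and a peak at +3.

1. Divide each count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Keep ratios above 7.5 with more than 10 reads per million coding-sequence reads.
2. Retain peaks that vanish without EndoA after normalizing to local RNA abundance.
3. Assign a provisional +1 two nucleotides upstream of each cluster's first peak, and look for the EndoA motif. Trimming can repeat, so neighboring peaks may share one cut.
4. Confirm +1 by end-enriched sequencing with cDNA circularization, which ignores phosphorylation.
5. Map upstream 3′ ends in a strain lacking the four known 3′ exonucleases, dephosphorylating before ligation. They should abut your corrected +1.

Don't convert peak heights into cleavage efficiencies, because the fraction trimmed is unknown.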